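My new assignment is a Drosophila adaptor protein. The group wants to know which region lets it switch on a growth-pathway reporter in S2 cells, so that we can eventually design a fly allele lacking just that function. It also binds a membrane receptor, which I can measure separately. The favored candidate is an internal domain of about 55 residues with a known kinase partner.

The standard move would be to drop the domain, check the blot and receptor binding, and blame the kinase if the reporter goes quiet. Its weakness is that such a large excision can abolish a function carried by intact residues nearby, with both checks looking fine. The known instance is one adenoviral E1A activity, in reporter assays in one cell line. Whether a fly adaptor does it is something I should find out before we build flies.

First comes coverage. I'll draw up consecutive deletions, each 10 to 25 residues, starting in the upstream flank and finishing in the downstream one, with every residue accounted for. Stopping at the domain boundaries would just build our assumption into the experiment. Each gets compared with wild type and empty vector. Where the structure is compact, I'll alter exposed residues to avoid collapsing it.

Second, I'll make nested truncations from each end, including fragments that omit the candidate entirely. They need tags, as our antibody may not see them. A weak signal could be real, but I must confirm the original specificity, including silence in cells that ignore the full protein.

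Third, any short deletion that loses function gets rebuilt at full length with shuffled or unrelated residues. That matters most between domains, where I may only have pulled two parts too close. Restored function would suggest a spacer. Continued failure, with normal levels and location, would suggest the sequence itself is needed. Signaling and receptor binding get separate verdicts.

How will I decide? If a fragment signals properly without the domain, the domain isn't essential. If it also contains a flank where the sole inactive short deletion falls, I'll assign signaling to that flank, without claiming to have explained the big deletion. If every fragment omitting the domain is dead, that could be for unrelated reasons, and I'll look to the internal deletions and their rebuilt versions for evidence.

I'll do all three rounds in cells, then design the allele.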